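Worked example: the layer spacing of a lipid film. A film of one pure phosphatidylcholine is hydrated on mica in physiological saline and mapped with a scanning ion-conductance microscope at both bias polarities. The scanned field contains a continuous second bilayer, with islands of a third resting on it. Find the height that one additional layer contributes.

Ion-conductance heights mislead when a step joins differently charged surfaces, such as lipid and bare mica. The pipette then hovers at different distances on the two sides, and averaging polarities does not repair the error.

Here, both the islands and their surroundings expose the same lipid. The hovering distances are equal and cancel, so the ordinary measurement is correct. Level each image on the lower terrace, plot a height histogram and take the separation of its two peaks. Either polarity gives the spacing, and averaging them simply reduces noise.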